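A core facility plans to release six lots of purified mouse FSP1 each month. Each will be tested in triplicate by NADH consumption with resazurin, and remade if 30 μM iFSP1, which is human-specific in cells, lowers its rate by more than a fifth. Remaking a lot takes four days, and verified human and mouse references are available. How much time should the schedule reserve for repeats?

Model answer: The repeat rate depends on whether correct material can pass, and this criterion assumes that resistance in cells means resistance after purification. Isolated enzymes may differ only in how much inhibitor they tolerate, so a demand for resistance at a high concentration can exclude the very protein it was meant to identify.

Purified mouse FSP1 is such a case, for unknown reasons. Its IC50 for iFSP1 in this assay is about 13 μM, compared with 0.33 μM for human. A good lot should lose about 70% of its activity at 30 μM, as should its replacement, so no allowance for repeats would suffice.

The facility should first schedule calibration. It should titrate both references over about 0.01–100 μM, solubility permitting, at fixed substrate concentrations. The species test belongs near 2 μM, where mouse should retain about 86% and human 14%. Independent runs should establish limits that do not overlap, and ambiguous lots should go to full titration or intact mass. Only the failure rate under those limits can tell the facility how many days to reserve.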